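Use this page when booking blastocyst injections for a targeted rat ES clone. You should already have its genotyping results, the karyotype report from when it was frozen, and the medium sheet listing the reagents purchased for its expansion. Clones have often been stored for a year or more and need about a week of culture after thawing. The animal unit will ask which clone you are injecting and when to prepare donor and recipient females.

1. Check whether today's CHIR99021 supplier is the one used before freezing. Another source, even at matching stated purity, can double aneuploidy or worse during that week's three passages, so the old report may no longer apply.
2. If the source is different and untested, postpone booking and keep the injection vials frozen. Healthy growth will not reveal the damage.
3. Split a spare vial between both sources for at least three passages. Sharing a thaw isolates the inhibitor's effect, which needs testing locally because general evidence is scarce.
4. Score about 55 G-banded spreads from each, blind, because twenty expose only gross differences.
5. Find the drop in euploid fraction and add 1.96 times its standard error. That error is the square root of the sum of p(1 − p)/n for both cultures, with p the euploid fraction and n the spreads scored. This gives the largest plausible loss.
6. Book with the new source only if that loss is tolerable and euploidy meets our injection cutoff, since aneuploidy reduces germline transmission. Otherwise, count more spreads or expand unexposed cells in the proven product.
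7. Karyotype again before injection, noting supplier and lot so that changes can be traced.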